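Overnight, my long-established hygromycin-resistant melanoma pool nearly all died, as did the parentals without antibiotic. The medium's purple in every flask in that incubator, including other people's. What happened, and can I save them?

The incubator almost certainly lost its CO2. Without it, bicarbonate medium turns purple and becomes alkaline enough to kill cells overnight. Check for an empty cylinder, closed valve, disconnected line or unlatched door. If those are fine, measure CO2 independently, since the sensor may be wrong.

Any attached cells may recover. Give them fresh, warm medium without hygromycin, move them to a working incubator now, and warn the other users. Spin the floaters at 200 g for five minutes and replate them separately. Allow a week, restoring selection once they're growing well.

If you have a frozen vial, thaw it today, because a few survivors may no longer represent your original pool. Otherwise, expand what's left, recheck transgene expression and freeze some promptly.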